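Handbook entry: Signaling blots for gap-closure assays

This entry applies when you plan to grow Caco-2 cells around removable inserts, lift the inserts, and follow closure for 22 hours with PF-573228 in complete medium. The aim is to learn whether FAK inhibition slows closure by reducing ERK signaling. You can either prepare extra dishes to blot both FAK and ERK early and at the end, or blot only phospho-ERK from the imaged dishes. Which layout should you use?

Most people would reach for the single phospho-ERK blot and expect a fainter band to confirm that the drug worked. Prepare the extra dishes instead. In subconfluent Caco-2 cells in serum, 10 µM PF-573228 lifts phospho-ERK within an hour and to about twice the control level by the next day, when FAK-pY397 is reduced. An ERK blot alone can therefore make a working inhibitor look useless.

1. Give the extra dishes the same dose, density, serum and insert handling as the imaged ones. ERK results differ between labs, and the rise in sparse cultures may not carry over to confluent sheets, so check it under your assay's conditions.
2. Harvest at about one hour and at 22 hours. A final sample alone cannot tell you what ERK was doing as movement began.
3. Include a vehicle dish at each harvest, because baseline phosphorylation can shift over a day.
4. Blot pY397, total FAK, phospho-ERK and total ERK. Divide each phosphorylated signal by its total, then by the matching vehicle ratio, to separate phosphorylation from protein abundance.
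5. Read pY397 first, since it reports on the drug's target. If it has not fallen, confirm inhibition before interpreting ERK.
6. With pY397 down, read ERK. A decrease fits the usual pathway at the times sampled. A flat signal could mean that ERK is buffered, independent of FAK or changing too little to detect. An increase still leaves FAK inhibited.
7. Follow up any increase with a dose series and an unrelated FAK inhibitor or knockdown, because relief of negative feedback and a second drug target are both possible explanations.
8. Interpret the images last, since slow closure does not demonstrate ERK suppression. Pursue reduced ERK signaling as the explanation only if your blots show a reduction.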